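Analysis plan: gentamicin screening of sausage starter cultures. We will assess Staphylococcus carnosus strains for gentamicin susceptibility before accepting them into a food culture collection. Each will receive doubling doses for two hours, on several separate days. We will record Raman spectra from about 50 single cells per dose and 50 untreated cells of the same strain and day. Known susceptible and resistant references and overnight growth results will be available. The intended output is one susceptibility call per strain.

Inspect the susceptible reference cell by cell before choosing a summary statistic. Remove glass and fluorescence background, normalise over 650–1750 cm⁻¹, and subtract the matching untreated mean. Plot treated and untreated cells on the first two principal components, separately for each dose and day.

The reason comes from a susceptible laboratory E. coli strain, where gentamicin shifts some spectra one way, shifts others oppositely and leaves some unchanged. Should S. carnosus do likewise, its mean would shrink towards the control, and a susceptible starter could look unresponsive.

A one-sided shift with a clear mean will be analysed by averaging. No shift will prompt a signal check and plating to confirm drug activity. With two tails, we will try a radial-kernel support vector machine, trained on full control-subtracted reference spectra, with untreated cells labelled "no effect" and inhibited cells "effect". The majority label among new cells will give each dose's call.

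In that event, both methods will be scored against growth on held-out days, resistant references included, and the more accurate will screen the collection.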